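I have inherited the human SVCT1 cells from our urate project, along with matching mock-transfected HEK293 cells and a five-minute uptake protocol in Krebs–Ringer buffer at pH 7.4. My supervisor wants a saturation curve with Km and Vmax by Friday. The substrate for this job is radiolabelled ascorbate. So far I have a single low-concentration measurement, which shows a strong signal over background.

Does the buffer need changing? It would if I were trying to saturate these cells with urate, which takes millimolar concentrations that are hard to dissolve at neutral pH. SVCT1 carries urate about equally well at pH 10 in a five-minute assay, so that curve can be run in alkaline buffer after a tracer check.

But my substrate is ascorbate. It dissolves far beyond the concentrations needed to saturate SVCT1, so I have no solubility problem to solve. Urate's pH profile would not tell me how ascorbate behaves anyway, and alkali speeds ascorbate oxidation.

I will keep the existing protocol. I'll make fresh solutions spanning roughly 10 µM to 2 mM, check that each is at pH 7.4 with matched sodium, and confirm that five minutes falls within the linear period. Then I'll convert counts to pmol per milligram of protein per minute, subtract mock uptake at each concentration and fit v = Vmax × S/(Km + S). Friday's report will give both constants at pH 7.4, with confidence intervals.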